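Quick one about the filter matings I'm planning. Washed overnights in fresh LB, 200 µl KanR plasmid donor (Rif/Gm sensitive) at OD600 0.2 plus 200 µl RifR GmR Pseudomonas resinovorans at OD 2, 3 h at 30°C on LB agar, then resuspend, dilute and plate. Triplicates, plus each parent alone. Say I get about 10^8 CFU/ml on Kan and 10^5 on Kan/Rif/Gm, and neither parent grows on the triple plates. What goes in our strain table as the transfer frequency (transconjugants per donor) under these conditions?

Let's start with what each plate counts. The triple plates count transconjugants, since neither parent grows there. With a Kan-sensitive recipient, Kan counts donors plus transconjugants, but subtracting 10^5 from 10^8 changes the denominator by only 0.1%.

Could unequal growth or death distort the ratio? We start with stationary cells, so three hours at 30°C allows a lag and roughly one to three doublings. We add roughly 3 × 10^7 donors, so recovering 10^8 in a millilitre or so fits modest growth. Transconjugants arise throughout the mating and have less time to divide. We might get a twofold shift, but a tenfold error needs more than three doublings of difference, which is unlikely here.

Could mating continue on the selective plates? We would count at about a hundredfold dilution, with cells spread thinly and two antibiotics acting against the donor, so that should add little compared with the packed filter.

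We can therefore enter about 1 × 10^-3 transconjugants per donor, noting that donors were counted at the end of a 3 h filter mating on LB at 30°C, with a 1:10 donor-to-recipient input by OD.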